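A pharmacologist would naturally assume that injecting an antibiotic which barely crosses the gut wall leaves intestinal bacteria alone. But inject vancomycin repeatedly into a rat's abdomen, and metabolites linked to those bacteria fall, possibly because bile carries drug into the gut. Subtract that group, and you can underestimate the microbes' contribution.

A fly geneticist likewise trusts a disabled version of a nerve-silencing protein. Yet it can weaken larval attraction to pheromones, perhaps through indirect toxicity, making the total deficit look smaller. Both researchers have chosen a zero that includes some effect.

Now consider this plan.

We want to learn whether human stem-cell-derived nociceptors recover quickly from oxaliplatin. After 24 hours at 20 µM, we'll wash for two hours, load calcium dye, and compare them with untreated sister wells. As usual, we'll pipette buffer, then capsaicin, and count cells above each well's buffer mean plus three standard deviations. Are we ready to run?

Ask which step we are trusting to do nothing, because its effects will be deducted from our answer. Our counterpart to the injection and the disabled protein is buffer. Moving liquid is a mechanical stimulus, and these treated cells can still respond to it after two hours of washout. Their cutoff rises, their capsaicin count falls, and we could announce recovery in neurons that remain hypersensitive.

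So amend the analysis first. Pool buffer responses from untreated wells, and draw one fixed line above their noise and below clear agonist responses. Let each well set its own cutoff at mean plus three standard deviations, but never above that line. Then count, separately, the cells that cross the line with buffer alone, and report that lingering mechanical sensitivity beside the capsaicin result.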